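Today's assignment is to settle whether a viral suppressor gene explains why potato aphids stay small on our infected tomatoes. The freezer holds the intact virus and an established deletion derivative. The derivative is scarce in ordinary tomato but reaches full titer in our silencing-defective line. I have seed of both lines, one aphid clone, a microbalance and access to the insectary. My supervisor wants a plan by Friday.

My first thought was to compare weights on the defective line alone. But aphids stay small either because they eat little or because their food harms them, and the host mutation could swap one cause for the other. Equal weights would not tell me that the line is a fair model or that the gene is idle.

1. I will set up mock, intact and deletion treatments in both lines and confirm titers. Intact virus in ordinary tomato is the condition I must explain.
2. I will weigh at least 24 day-old nymphs per treatment, reweigh after five days, and calculate relative growth rate as (ln final weight − ln initial weight)/days.
3. Every group then moves to healthy ordinary tomato for another interval. Recovery means regaining the growth rate of transferred mocks from the same line.
4. About 15 other adults per treatment get 12-hour electrical penetration recordings. I will compare phloem ingestion time with matching mocks, overall and by halves, to catch late differences.
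5. If I have a candidate deterrent, I will measure it and see whether resistance vanishes in plants unable to make it.

Where growth falls, reduced ingestion plus recovery means deterrence. Normal or greater ingestion without recovery points to toxicity, though it identifies no toxin. I will leave other combinations unclassified, since recovery alone proves too little.

The deciding question is which treatment behaves like normal infection. If the deletion virus does at restored titer, the gene is dispensable as a trigger, though it may support accumulation. A different mechanism seen only with intact virus in the defective line would be a latent activity of the gene.

Finally, I will check plants expressing viral proteins singly and in pairs, including any overlapping protein the deletion truncates, because one protein can cancel another's effect. The precedent is narrow and comes from Arabidopsis, so tomato needs its own evidence.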